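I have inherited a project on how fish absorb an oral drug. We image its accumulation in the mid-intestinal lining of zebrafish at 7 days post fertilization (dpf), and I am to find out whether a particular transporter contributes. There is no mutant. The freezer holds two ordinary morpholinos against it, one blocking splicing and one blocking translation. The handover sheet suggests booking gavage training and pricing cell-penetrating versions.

Egg injection would have largely faded by the assay, but I can try simply putting our existing oligos in the water. My instinct says they would stay outside cells or stuck in endosomes. However, specialized mid-intestinal enterocytes drink in luminal fluid, and enough oligo reaches its RNA to give useful partial knockdown without gavage or conjugates.

I will dilute each to 20 µM in fish water, which means 100 nmol for 5 ml, and give siblings a matched control. Larvae go in at 6 dpf. After 24 hours I add the drug, keeping the morpholino present throughout. If the transporter is stable, I will allow about 48 hours. A concentration series including 20 µM will settle the dose.

Then I need four checks.

1. I will see whether fluorescein-tagged oligo marks the same segment as horseradish peroxidase, stained histochemically after two hours at 10 mg/ml. By flow cytometry, cytokeratin-positive epithelium should be labelled, while macrophages and neutrophils should not.
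2. Whole larvae would dilute the knockdown. For the splice blocker, I will pool 50–100 dissected intestines, sort fluorescein-positive cells and run quantitative RT-PCR against tagged-control cells. For the translation blocker, I will measure protein in the segment.
3. My positive control is GFP larvae kept for 48 hours in anti-GFP oligo, untagged so that fluorescein cannot mask the partial dimming. Corrected fluorescence equals integrated density − (area × mean background).
4. Both transporter oligos should give the same dose-dependent phenotype. Food containing fluorescent microspheres will expose altered intake or transit.

I will score accumulation only in the uptake segment, since I cannot assume knockdown in the anterior gut or elsewhere. Evidence is thin, and neither other ages nor persistence after washout is established. If nothing changes, leftover protein could be responsible, and complete loss will require a mutant.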